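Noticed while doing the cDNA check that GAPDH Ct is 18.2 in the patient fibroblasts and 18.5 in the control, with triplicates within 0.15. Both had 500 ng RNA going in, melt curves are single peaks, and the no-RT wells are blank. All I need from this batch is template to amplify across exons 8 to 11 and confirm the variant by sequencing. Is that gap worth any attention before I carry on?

No, that gap is fine, so carry on. A difference of 0.3 cycles is only about 1.2-fold, well within the normal variation from RNA quantification and reverse transcription. Your triplicates, melt curves and no-RT wells all look as they should, and since you only need template for sequencing, the samples don't have to match anyway.

Use about 1 µl of cDNA in a 25 µl reaction with a proofreading polymerase for 30 to 35 cycles, running the control and a water blank alongside. Place the primers so the variant is at least 50 to 100 bases from either one, because the start of a Sanger read is poor. Check a little on a gel, clean up the product if it's a single band, and sequence in both directions. If the patient has an extra band, cut it out and sequence it separately, as it could be a splice product.

If the variant is heterozygous and creates a premature stop or frameshift, nonsense-mediated decay can make its peak small or absent in cDNA. In that case, compare with genomic DNA, or repeat from cells given 100 µg/ml cycloheximide for four to six hours.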